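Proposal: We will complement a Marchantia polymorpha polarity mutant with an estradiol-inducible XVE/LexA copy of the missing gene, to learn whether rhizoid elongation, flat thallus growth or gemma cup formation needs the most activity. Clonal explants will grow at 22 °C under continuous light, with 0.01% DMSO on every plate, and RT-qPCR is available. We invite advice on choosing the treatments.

Review: Solvent effects are the customary objection, but equal DMSO throughout means that they cannot masquerade as a dose response. My concern is that the ranking relies on an adjustable input whose working range is unmapped. Two processes can be ordered only if some setting falls between their thresholds. When thresholds crowd together below the first setting, everything appears to return at once, and when the settings stop too soon, a demanding process appears beyond rescue.

Here the input is estradiol, and a conventional series of 1, 10 and 100 nM could wrongly assign all three traits the same requirement. In the moss Physcomitrium patens, XVE rescue can run its whole course below 1 nM, with a doubling of dose separating developmental states. Other lines need 1 µM for full induction, and the reason for the difference is unknown. For a liverwort this is only a suspicion, which a pilot should settle.

I recommend 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM, with wild type alongside. If 1 µM gives more expression or rescue than 5 nM, titrate between 1 nM and 1 µM, then recentre on the transitions with twofold steps. Define each threshold by the appearance of the trait and report the order by dose, since RT-qPCR may not distinguish the lowest treatments. Use it instead to compare the plateau with wild-type expression, summed over the family if the gene has paralogues.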